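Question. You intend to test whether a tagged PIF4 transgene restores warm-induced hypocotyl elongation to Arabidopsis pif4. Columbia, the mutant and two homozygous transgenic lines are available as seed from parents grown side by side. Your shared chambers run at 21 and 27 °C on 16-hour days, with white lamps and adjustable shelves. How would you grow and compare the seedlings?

Model answer. Unequal seed history is an unlikely problem, since the parents were grown together.

A rescue test, however, needs a wide gap between its positive and negative controls, and the conditions that set this gap are unspecified. Where growth integrates several cues, one can suppress the response to another at some stages and permit it at others.

In long days, bright light leaves Columbia barely responsive to warmth given from germination. All four genotypes could then look alike, and a functional transgene be rejected.

Intensity and schedule must therefore be matched to each other and to the day length. Short days can permit bright light from germination, but these chambers leave two options: about 10 μmol m⁻² s⁻¹ with immediate warming, or 100 after cool pre-growth. Why the latter works is unresolved, but it separates these controls well. Set 100 at plate level, grow everything at 21 °C for four days, and move half to 27 °C for four more. Confirm that warm Columbia is roughly three to four times as long as cool, while pif4 scarcely changes. Measure at least 30 seedlings per group in three biological replicates, and divide each line's percent increase by Columbia's.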